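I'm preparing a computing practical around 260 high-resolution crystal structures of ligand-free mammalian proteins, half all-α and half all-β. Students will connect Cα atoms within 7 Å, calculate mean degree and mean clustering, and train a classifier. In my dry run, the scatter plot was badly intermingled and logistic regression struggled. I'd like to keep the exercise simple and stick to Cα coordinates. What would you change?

Most people would first add a feature, such as the sequence separation of contacts, or reach for a stronger classifier. That leaves the main cause in place, which is your 7 Å radius. It produces triangles in sheets as readily as in helices. At about 5.5 Å, triangles mostly survive in helices, which likely explains why your existing features work there.

Make the radius the subject of the practical:

1. Have students loop from 5.0 to 8.5 Å, with 0.1 Å increments up to 6 Å, preserving backbone links.
2. At each radius, have them recalculate both means and refit the logistic regression.
3. Let them select a radius using training proteins, then test each class on families kept aside.
4. Ask how broad the successful window is. They should expect a slim one, with clustering dwindling to almost nothing at 5.0 Å and the classes trading places.

Give everyone all 260 structures, since a few dozen can disguise overlap. Leave mixed folds out, as these two features cannot resolve them.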